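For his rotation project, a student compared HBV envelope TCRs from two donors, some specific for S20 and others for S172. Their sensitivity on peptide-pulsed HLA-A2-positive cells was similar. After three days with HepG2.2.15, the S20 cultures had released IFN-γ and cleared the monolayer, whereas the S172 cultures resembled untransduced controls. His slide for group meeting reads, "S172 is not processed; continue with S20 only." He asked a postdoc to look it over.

The slide claims more than this line can show. An S172 TCR can ignore HepG2.2.15 and still kill HepG2-SML, which makes more envelope, or infected HLA-A2-expressing HepaRG. Low antigen with middling avidity is a plausible explanation, and cell background may play a part, although few receptors have been examined. His S20 result vouches only for S20.

He should repeat the coculture with HepG2.2.15, HepG2-SML and HLA-A2-expressing HeLa transiently transfected with full-length, epitope-matched S. Antigen-free HepG2 and HLA-A2 HeLa supply the controls. He should dilute TCR-positive effectors from 1:1 to 1:50 and read hepatoma viability at 72 hours alongside IFN-γ, which may be faint despite killing.

Once any S172 receptor responds specifically to a target, he can discard those that fail there, along with any that attack the controls. The best performers should then face infected, differentiated HLA-A2 HepaRG for about two days without hydrocortisone, with IFN-γ, ALT, HBeAg and viral DNA per well as readouts. Until then, his slide should say, "S172 recognition is unresolved."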